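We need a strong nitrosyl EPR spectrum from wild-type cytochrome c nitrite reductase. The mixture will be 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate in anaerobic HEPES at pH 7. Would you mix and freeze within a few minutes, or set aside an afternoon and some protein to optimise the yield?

Two equivalents of reductant leave little in hand, which matters whenever a product decays and must be made over and over. Some active-site variants behave that way. They lose NO, use up the dye replacing it, and give half the possible signal or less. They can also be very slow to form the complex.

All of that depends on a nitrosyl that is leaky or slow to appear. Yours is the wild type, which forms a stable one within seconds, so there is nothing to wait for, and its slow turnover to NO has little time to drain the dye.

Take the quick route. Mix thoroughly, transfer to the EPR tube, and freeze it anaerobically within a few minutes.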